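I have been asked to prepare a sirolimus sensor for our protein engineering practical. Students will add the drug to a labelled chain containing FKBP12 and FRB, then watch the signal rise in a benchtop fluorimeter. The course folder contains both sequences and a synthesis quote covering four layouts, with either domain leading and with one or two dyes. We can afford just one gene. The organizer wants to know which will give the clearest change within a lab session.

Two labels sound easier for a class to see, but the students will be measuring the ratio of bound to unbound fluorescence. A dye in the linker can make that ratio smaller, perhaps by forming a quenched pair that survives binding. The benefit seen in some antibody sensors does not automatically transfer. I am crossing out both two-dye layouts.

Counting tryptophans settles the remaining choice. FRB has four and FKBP12 has one, and only those that reach the dye can supply the quenching that the drug relieves. I will therefore order the version with FRB leading. It needs a lone amber codon in the N-terminal tag for ATTO520, around eight flexible residues before FRB, around fifteen between the domains, and a purification tag at the C-terminus.

Even this version will probably brighten by only about half. Before term, I will compare 1 µM sirolimus with a solvent blank on the teaching instrument and run a dilution series to confirm a plateau. The handout will quote the increase I actually measure.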